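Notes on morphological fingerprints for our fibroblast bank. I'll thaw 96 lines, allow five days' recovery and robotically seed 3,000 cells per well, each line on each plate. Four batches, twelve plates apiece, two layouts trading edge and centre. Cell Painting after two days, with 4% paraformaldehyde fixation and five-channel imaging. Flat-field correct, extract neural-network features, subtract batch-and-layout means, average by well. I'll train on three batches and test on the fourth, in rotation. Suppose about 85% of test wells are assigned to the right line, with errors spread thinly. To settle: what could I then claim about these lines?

Chance assignment among 96 lines is about 1%, so 85% requires a strong signal that transfers between batches. Batch or plate effects are poor candidates, because every line shares every plate, batch-and-layout means are subtracted and the test batch is held out.

Position deserves more thought, since both layouts recur in training and testing. However, it would have to distinguish nearly all 96 lines while each moves between edge and centre. Evaporation and temperature mostly produce broad gradients, which would concentrate errors among similarly placed lines. High accuracy with thinly spread errors makes that explanation unlikely, and training on one layout and testing on the other would quantify any contribution.

Each line also carries its own biopsy, passage and freezing history. These can contribute to real differences in growth and shape, which limits attribution to the donor but leaves line identification intact.

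The supported claim is that these banked lines have distinctive morphological fingerprints, reproducible enough to identify about 85% of wells in an unseen batch under this protocol. This applies to well averages, and extends across thaws if each batch uses a fresh vial. Calling the fingerprints donor-specific would require independently derived lines from the same people.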